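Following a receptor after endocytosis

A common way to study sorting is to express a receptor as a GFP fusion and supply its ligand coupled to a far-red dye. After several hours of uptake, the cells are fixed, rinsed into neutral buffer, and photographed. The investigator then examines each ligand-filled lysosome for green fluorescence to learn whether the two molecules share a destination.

Include a sample permeabilized at neutral pH before interpreting any lack of green signal. At lysosomal pH, less than a tenth of EGFP fluoresces, while dyes such as Alexa 647 remain bright. Although fixation and neutral storage might seem to eliminate this difference, the tag can stay invisible until the membranes are opened.

Load lysosomes with fixable dextran for one hour and chase for six. After ligand uptake, fix duplicate cultures in 4% paraformaldehyde for 15 minutes. Expose one to saponin (0.25 mg/mL in neutral PBS) for 20 minutes at room temperature. Image both identically in neutral buffer, and measure GFP above background within dextran-positive structures. Untransfected cells establish autofluorescence, and cultures without ligand test whether delivery requires it.

Fluorescence revealed by saponin indicates tag that was present but masked. Continued darkness calls for receptor antibodies and protease inhibitors, since detergent cannot restore digested GFP. The paired comparison matters because support for unmasking is narrow and qualitative, and lingering acidity has not been established as its cause.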